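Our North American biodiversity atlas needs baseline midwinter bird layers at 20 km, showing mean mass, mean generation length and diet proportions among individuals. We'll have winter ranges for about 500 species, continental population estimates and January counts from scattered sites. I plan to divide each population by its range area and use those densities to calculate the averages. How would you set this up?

Start by averaging each cell's species equally. That usually tracks abundance-weighted ground counts better, explaining roughly a third of the variation, whereas population divided by area typically explains under a tenth.

Build weighted versions as challengers. For each layer, regress mapped values on abundance-weighted values from held-out, unrounded, effort-corrected counts of the same species, looking for high R² and a slope near one.

Publish equal weights where they do at least as well. Try weights where they clearly win, as count-based ones do for vertebrate eaters, and seek local counts where both fit poorly.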